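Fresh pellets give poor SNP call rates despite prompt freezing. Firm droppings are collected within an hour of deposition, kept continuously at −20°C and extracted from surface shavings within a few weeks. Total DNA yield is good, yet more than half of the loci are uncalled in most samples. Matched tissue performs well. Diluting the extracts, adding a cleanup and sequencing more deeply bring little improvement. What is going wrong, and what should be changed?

Most likely, freezing and then shaving recovers too little host DNA, even from fresh pellets. Total yield mainly measures microbes and diet, and deeper sequencing cannot recover missing templates. Degradation comes second, while your dilutions and cleanup argue against inhibition.

Wash off the surface host cells before freezing. At collection, shake each pellet, without breaking it, in your kit's lysis buffer (800 µl CD1 for PowerFecal Pro). Soaking alone helps little. Remove the pellet, freeze the wash promptly at −20°C and extract it within a month. Elute in 50 µl and normalise by host DNA.

Species may differ, so pilot this against your tissue, comparing call rates and genotypes. Swabbing fresh mucus is a less consistent fallback, and washing already frozen pellets may not rescue them.

Run host-specific nuclear qPCR on a dozen extracts against tissue standards, using roughly 70 and 200 bp targets. Low copies for both indicate scarce host DNA, while losing only the longer indicates fragmentation.

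If you use RAD or shotgun sequencing, switch to amplicons under 120 bp, which also tolerate fragmentation, and run duplicates. For thousands of loci, try capture on your richest extracts.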